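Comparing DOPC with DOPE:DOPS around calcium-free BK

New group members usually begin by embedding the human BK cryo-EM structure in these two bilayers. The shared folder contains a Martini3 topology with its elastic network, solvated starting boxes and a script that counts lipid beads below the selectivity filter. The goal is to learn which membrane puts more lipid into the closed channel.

1. Prepare wet and dry versions of both bilayers. Ordinary solvation can leave this pore hydrated even though it usually dewets atomistically.
2. For dry versions, remove cavity water. Prevent refilling with a GROMACS spherical flat-bottomed restraint of radius −1.1 nm, referencing every water to the cavity centre.
3. Restrain all backbones at about 1 kJ/mol/nm² to preserve alignment.
4. Compare bilayers within each version, because drying can raise occupancy sharply and abolish the composition effect.
5. Count pore water throughout, since support comes from one network and yours may differ.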